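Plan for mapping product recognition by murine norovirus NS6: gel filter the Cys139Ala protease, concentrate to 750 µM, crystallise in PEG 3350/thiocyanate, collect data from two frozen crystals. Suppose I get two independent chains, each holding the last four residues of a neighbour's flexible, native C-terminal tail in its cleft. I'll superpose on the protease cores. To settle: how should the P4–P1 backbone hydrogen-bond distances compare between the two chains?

NS6 cuts itself out of the viral polyprotein, so its native C-terminus is a real cleavage product, and the last four residues are the P4–P1 positions of the NS6–NS7 junction. Replacing Cys139 with alanine removes the nucleophile but leaves the binding pockets available. As in other chymotrypsin-like proteases, the peptide lies extended in the cleft and pairs with an enzyme strand as an antiparallel β-sheet. The P1 glutamine sits in S1, and the hydrophobic P2 and P4 side chains provide further anchors.

Could attachment to a neighbouring molecule force the tail into a misleading pose? That would require the lattice to transmit enough strain to overcome several hydrogen bonds and the side-chain contacts together. Here the tail is flexible, so rotation of the residues upstream of P4 can absorb differences in the neighbour's position at much lower cost. The sequence is also one that the cleft naturally recognises. Packing helps keep the site occupied by holding the tail at a high local concentration, but the cleft should set the geometry of these four residues.

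The two chains should therefore show the same P4–P1 backbone hydrogen bonds, with essentially the same lengths. Expect nitrogen-to-oxygen distances of roughly 2.8–3.1 Å, with corresponding bonds agreeing to roughly 0.1–0.3 Å, depending on resolution. Differences comparable to the coordinate uncertainty have no structural meaning. After superposition on the cores, the four bound residues should overlay closely, with any divergence appearing mainly from P5 back towards the donor molecule.

For the comparison, generate the symmetry mates, pair each cleft with the tail it actually holds, and tabulate equivalent donor–acceptor distances side by side. Agreement across the two independent packing environments supports describing a single mode of product recognition.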